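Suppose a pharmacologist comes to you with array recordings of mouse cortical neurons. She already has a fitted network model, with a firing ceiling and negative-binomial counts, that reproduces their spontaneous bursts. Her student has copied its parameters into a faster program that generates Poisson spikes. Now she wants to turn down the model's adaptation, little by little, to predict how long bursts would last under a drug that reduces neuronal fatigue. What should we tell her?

A rushed prediction could blame the drug for lengthening caused by the sampler. Negative-binomial noise seems mainly to stop bursts: at the ceiling, extra spikes achieve little, but consecutive empty bins can break the feedback. Go Poisson with those parameters, and you should expect bursts that stay frequent and run long. Refit under Poisson, and expect hardly any. So restore her noise first. For every electrode and bin, multiply the Poisson mean by a fresh Gamma(shape r, scale 1/r) draw, using her model's shape r. The evidence is only qualitative, so compare both samplers before touching adaptation.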